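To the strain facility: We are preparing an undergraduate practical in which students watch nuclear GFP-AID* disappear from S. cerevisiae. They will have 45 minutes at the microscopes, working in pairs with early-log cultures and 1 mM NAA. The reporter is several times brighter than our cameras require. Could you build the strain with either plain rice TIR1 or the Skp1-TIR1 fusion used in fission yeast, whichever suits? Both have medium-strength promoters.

Thanks for the details. One of your candidates is a refinement of the other, but it gained that standing in a different organism. Refinements do not always travel. A change that ought to help one step of a process can leave the process as a whole slower in another cell, so we go by behaviour in the intended host.

Joining Skp1 to the receptor is meant to make the ligase easier to assemble, and fission yeast does benefit. Budding yeast shows weaker degradation instead, and there is no established explanation. With the fusion, your students would probably still see glowing nuclei when their time ran out, and decide that they had made a mistake.

We suggest plain TIR1. It should empty the nuclei of signal in about 20 minutes, where the fusion would need something like two hours. The fusion's advantage is that it maintains the starting signal, while plain TIR1 dims it by about 30% even without auxin. You have brightness to spare.

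Have students take an image before adding NAA and then every five minutes. We will also supply a receptor-free strain to treat alongside, since NAA can dim GFP a little by itself. These timings are approximate, so rehearse once on the classroom microscopes.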